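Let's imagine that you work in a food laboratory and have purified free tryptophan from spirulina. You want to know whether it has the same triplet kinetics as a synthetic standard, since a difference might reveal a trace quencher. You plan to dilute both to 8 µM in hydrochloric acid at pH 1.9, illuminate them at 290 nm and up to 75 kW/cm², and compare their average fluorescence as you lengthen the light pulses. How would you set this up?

A pulse-width curve reports every change in brightness during the pulse, whether or not a dark state causes it. Triplet buildup pulls the signal down, and anything that makes molecules brighter pushes it up.

In the solutions we just described, you get a quick fall within 200 to 300 nanoseconds, followed by a rise from half a microsecond to ten microseconds. Triplet relaxation happens on that timescale too, so a real difference between your samples could be buried.

Why would tryptophan brighten? We think excitation lowers its pKa, so the dim cation gives up a proton and becomes the brighter zwitterion. Brighter rotamers might play a part as well. Fortunately, the remedy works without our settling that question.

First, make up both samples with 40 millimolar HEPES. Yes, we are a long way from its usual buffering range, but it still makes the rise negligible. Don't economize, because with less than a millimolar the rise is still there. Second, adjust to pH 1.9 after the HEPES has dissolved. Expect a smaller initial fall, too.

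Third, check your own material. Scan it without buffer, with the HEPES, and with sodium chloride at the same ionic strength, all at pH 1.9 and your highest irradiance. If only HEPES removes the rise, keep it. If salt does too, question the proton explanation and choose whichever additive suits the sample. If all three curves agree and none rises, you need buffer only if the pH won't hold.

What if buffer has to stay low? Then model both protonation forms in the ground and excited states. Fix the cation lifetime at one nanosecond, the zwitterion lifetime at three, and the triplet rates at independently measured values. Leave out the initial fall, and check that the fit tracks the rise without patterned residuals.

Notice that this route requires the very triplet rates you hoped to measure. So for our spirulina comparison, put 40 millimolar HEPES in both tubes.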